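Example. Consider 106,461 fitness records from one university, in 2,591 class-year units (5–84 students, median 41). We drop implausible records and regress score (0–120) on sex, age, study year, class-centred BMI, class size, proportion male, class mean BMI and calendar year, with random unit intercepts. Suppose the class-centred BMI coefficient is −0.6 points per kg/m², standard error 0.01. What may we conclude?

Centring BMI on the class mean expresses each student's value as a difference from classmates in the same year. Its coefficient is therefore estimated from comparisons within units, pooled over all 2,591 of them. Differences in overall level between units are handled by the class-level predictors and random intercepts.

Could a few classes with exceptionally high or low scores have produced the slope? Centred BMI sums to zero within every unit, so raising or lowering a whole class's scores does essentially nothing to this coefficient. To influence it, those classes would need an extreme relationship between BMI and score among their own members, and enough weight to impose it on the rest. Even five units of the maximum size hold only 420 records, about 0.4% of the total. If they had an ordinary spread of BMI and an extraordinary slope of −5 points per kg/m², they would shift the pooled estimate by roughly 0.02. A few unusual classes cannot account for −0.6.

We may conclude that, within a class and year at this university, students with higher BMI tend to have lower fitness scores, after adjustment for sex, age and the other covariates. Each additional kg/m² is associated with a score 0.6 points lower on average, with a model-based 95% confidence interval of about 0.58 to 0.62 points. The estimate is 60 standard errors from zero, so chance is not a credible explanation. As an average linear association in observational data, it describes how classmates differ and does not tell us what an individual would gain by losing weight.

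In practical terms, of two otherwise comparable classmates who differ by 5 kg/m², the model predicts that the one with the higher BMI will score about 3 points lower on the 120-point scale.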